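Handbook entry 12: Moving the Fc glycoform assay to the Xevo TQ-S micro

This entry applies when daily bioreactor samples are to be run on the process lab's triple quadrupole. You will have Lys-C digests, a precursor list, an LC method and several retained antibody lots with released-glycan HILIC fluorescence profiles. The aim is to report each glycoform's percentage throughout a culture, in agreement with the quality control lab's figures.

Spend most of your effort on step 4. Spraying and drying can strip sialic acid from glycopeptides, inflating smaller glycoforms, and lowering cone voltage may do nothing to stop it.

1. Start with the m/z 138 oxonium product ion and compare it with 204 and 366. Product choice can improve sensitivity more than voltage tuning.

2. Establish a measure of damage. At a sialylated parent's retention time, integrate the parent (P) and the form missing one sialic acid (D). Calculate F = D/(D + P). Resolve the native smaller form or use a pure standard, so that real material is not counted as fragment.

3. Begin at 350–450 °C desolvation temperature, 400 L/h desolvation gas, 3 kV capillary, 40–50 V cone and 50–60 V offset. These are gentle TQ-S starting values for a quadruply charged Lys-C Fc glycopeptide at 0.15 mL/min in 0.02% TFA.

4. Run all eight high and low combinations of temperature, gas and capillary voltage, plus replicated center points. Changing them together exposes interactions, and the replicates show noise. Model F and parent signal, then choose minimal F with adequate signal. Expect heat and gas to matter most. If faster LC requires more gas, remeasure F at each increase.

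5. Screen cone and offset, and set them for sensitivity if F does not move. A flat response shows only that these voltages are not controlling the loss, which may still be substantial.

6. Calculate k for each glycoform as its HILIC fraction divided by its MRM fraction. Report kA/Σ(kA), where A is peak area, because even intact glycoforms differ in response.

7. Validate on lots that were not used to calculate k, since the calibration material agrees by construction. Watch especially for low sialylated values.

Support for this approach is limited to one instrument model and one backbone, so measure F on the micro itself. Shorter tryptic glycopeptides, different sources or extreme voltages may show cone dependence.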